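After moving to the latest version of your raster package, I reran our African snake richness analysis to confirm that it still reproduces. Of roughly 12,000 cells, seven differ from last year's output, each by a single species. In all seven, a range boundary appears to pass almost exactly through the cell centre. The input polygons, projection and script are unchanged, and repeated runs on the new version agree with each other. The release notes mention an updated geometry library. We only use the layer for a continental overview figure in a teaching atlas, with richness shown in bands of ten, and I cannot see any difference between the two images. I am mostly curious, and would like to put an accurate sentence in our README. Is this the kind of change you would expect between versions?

Yes, that's just the sort of change to expect, and nothing suggests a problem. Rasterisation commonly counts a species as present when the cell centre falls inside its polygon. When a boundary passes almost exactly through the centre, a tiny change in rounding or tie handling can flip the result. The updated geometry library is the likely cause, and you can keep using the figure.

For the README, I'd write: "After updating [package] from [old version] to [new version], seven of approximately 12,000 cells differed by one species each, all where a range boundary passes very close to the cell centre, probably because of the updated geometry library; the atlas figure is visually unchanged."

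Record the GDAL, GEOS and PROJ versions too, where used, since these can change independently of the package.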